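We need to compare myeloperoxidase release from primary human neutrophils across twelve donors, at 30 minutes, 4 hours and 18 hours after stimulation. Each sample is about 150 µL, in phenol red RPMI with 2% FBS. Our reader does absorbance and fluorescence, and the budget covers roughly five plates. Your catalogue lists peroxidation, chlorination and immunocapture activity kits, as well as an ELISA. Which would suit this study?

The ELISA is the best fit. It measures released MPO protein whether or not it is still active, which matters because the enzyme can inactivate over 18 hours, and its washes remove your medium. Phenol red and serum interfere with direct peroxidation and chlorination assays, and peroxidation also picks up eosinophil peroxidase.

Twelve donors at three times, with matched unstimulated controls, gives 72 samples. In duplicate, that fits on two plates with standards. Keep each donor on one plate, and include a shared pooled sample and a complete medium blank on both.

Use part of a third plate to find dilutions first, trying 1:10, 1:100 and 1:1,000 on early and late samples. The remainder can take a detergent lysate from each donor, so you can report release as a percentage of total MPO. Spin the cells out promptly and freeze supernatants at −80 °C in 50 µL aliquots. Check viability or LDH release too, especially at 18 hours, when dying neutrophils can leak MPO.

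If you also need to know whether the enzyme is active, spend the last two plates on the immunocapture activity kit, which washes away the medium before the reaction. Keep those aliquots free of azide. Otherwise, hold that money for repeats.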